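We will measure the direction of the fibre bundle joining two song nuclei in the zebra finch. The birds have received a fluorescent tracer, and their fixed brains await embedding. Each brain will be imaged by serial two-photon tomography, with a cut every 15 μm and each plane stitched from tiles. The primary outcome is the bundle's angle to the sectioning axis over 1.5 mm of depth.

Angles will be calculated only after each plane's lateral offset has been measured. Smooth alignment between neighbours is insufficient, since drift of 2 μm per cut would create nearly 8° of tilt. Registering on tissue would confuse that drift with the bundle's real course.

**Reference.** We will embed each brain among fluorescent agarose beads about 90 μm across, aiming for a few hundred per plane. A sphere's cross-sections share one lateral centre, so any displacement of that centre reveals an offset.

**Estimation.** We will fit each bead's centre x and uncertainty σ, reject poor fits, and match nearest neighbours across consecutive sections. With the first plane fixed at zero, all offsets d will be estimated jointly by minimising Σ[(x_bi − x_bj) − (d_i − d_j)]²/(σ_bi² + σ_bj²) over beads b shared by planes i and j. We will repeat this for y.

**Outcome.** Tilt in the y–z plane will be arctan[(Δy − Δd_y)/Δz], and likewise for x–z.

**Checks.** Held-out beads must show no systematic lean. Because evidence on drift size comes from one instrument, we will plot our own offsets against depth and compare them with the blade direction.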